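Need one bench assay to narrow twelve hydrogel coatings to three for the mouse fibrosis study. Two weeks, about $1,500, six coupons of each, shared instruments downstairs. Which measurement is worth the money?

I would spend it on macrophage adhesion in serum-containing medium. It reflects both protein fouling and cell attachment, so it is closer to the foreign body response than contact angle or single-protein adsorption. With access to a culture hood and fluorescence microscope, it should fit your budget.

- Use four coupons per coating, split across two independent runs, and keep two in reserve. Include tissue culture plastic and your uncoated substrate as controls.
- Soak sterile coupons overnight in medium with 10% serum, then seed RAW 264.7 cells at about 50,000 per cm². Borrow a growing culture to save time and money.
- After 24 hours, rinse gently and identically, apply a live/dead stain with Hoechst, and image five preset fields per coupon. Move coupons to fresh wells first, and treat each coupon as one replicate.
- Rank by attached cells per area, using spreading to break ties. Reject coatings that peel or kill cells on the surrounding plastic, because toxicity can masquerade as low adhesion.

If cell culture is unavailable, measure fluorescent fibrinogen adsorption instead, with unexposed blanks, bearing in mind that gels can trap protein and free dye.

No bench assay predicts fibrosis reliably, so trust this mainly to eliminate poor candidates. If your finalists include grafted zwitterionic brushes, scan their reserve coupons, still hydrated, on an optical profiler and mark down any severalfold rougher than the bare gel. An overgrown brush can wet perfectly yet worsen fibrosis, probably through its roughness. If several tie at the top, take the three most chemically different into mice.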